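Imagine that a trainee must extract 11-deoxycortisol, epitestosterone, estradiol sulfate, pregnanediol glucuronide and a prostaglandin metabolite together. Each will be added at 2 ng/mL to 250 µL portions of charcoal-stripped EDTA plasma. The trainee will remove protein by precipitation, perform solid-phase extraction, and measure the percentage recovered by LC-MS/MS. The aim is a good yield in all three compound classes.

**1. What should happen before precipitation, and why?**

The plasma should be digested with proteinase K, which improves recovery from spiked, stripped plasma over precipitation alone. After mixing in internal standards, add 5 µL enzyme (20 mg/mL) and 5 µL calcium chloride (0.25 M), and shake at 37 °C for 15 minutes. Then precipitate with 125 µL zinc sulfate (0.1 M) and 250 µL cold methanol, and centrifuge.

**2. Would phosphoric acid be a quicker route to the same gain?**

No. Although it is commonly used to free protein-bound analytes, it reduces recovery in this preparation. The trainee should leave it out.

**3. How should the supernatant be cleaned up, and what yield is reasonable?**

With HLB sorbent, expect the full procedure to average roughly three quarters or more for each class. MAX sorbent and MTBE extraction lose conjugates, and too much organic solvent weakens retention of polar compounds. The trainee should therefore add 225 µL water to 375 µL supernatant and load this mixture, at about 25% methanol, onto conditioned HLB.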